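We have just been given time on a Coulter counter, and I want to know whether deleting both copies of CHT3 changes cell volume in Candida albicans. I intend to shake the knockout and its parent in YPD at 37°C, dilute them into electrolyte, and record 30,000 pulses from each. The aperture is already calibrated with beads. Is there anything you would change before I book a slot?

Yes, change the growth step. This knockout forms chains in YPD broth, and the aperture sizes each chain as one large cell. Growth on nutrient-poor plates can prevent the chains. Give both strains 24 hours at 30°C on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar), then restreak for another 14 hours at 30°C. Harvest straight into PBS and wash, with no liquid culture. Support for this is only qualitative, so confirm microscopically that both give mostly singles and budding pairs. Report the volumes as those of plate-grown cells.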